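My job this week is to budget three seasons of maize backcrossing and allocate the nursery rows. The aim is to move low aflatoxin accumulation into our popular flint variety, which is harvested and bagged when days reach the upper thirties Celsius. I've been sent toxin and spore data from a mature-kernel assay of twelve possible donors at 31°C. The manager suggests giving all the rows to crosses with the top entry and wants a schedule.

Every cost in this schedule depends on that donor working in hot bags, and I have no measurement of that. Kernels that resist at 31°C can be as contaminated as susceptible ones at 35°C, because heat can weaken the host while Aspergillus flavus carries on making toxin. I could spend three seasons transferring a trait that fails where we need it. The evidence comes from very little germplasm, so I shouldn't assume this donor will fail, but checking is comparatively cheap.

My first budget item will be a retest of the leading five donors, plus resistant and susceptible checks, at both temperatures together. I'll confirm from storage records that 35°C is a suitable upper setting. I need intact, viable kernels, one local isolate, equal moisture and timing, and two runs of at least three replicates.

I'll examine the donor-by-temperature interaction on log toxin and award rows to donors with the lowest worst-case mean. Low spore counts won't excuse high toxin. If nobody holds up, the money goes towards new germplasm. I'll also reserve field plots, since this won't establish preharvest resistance.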